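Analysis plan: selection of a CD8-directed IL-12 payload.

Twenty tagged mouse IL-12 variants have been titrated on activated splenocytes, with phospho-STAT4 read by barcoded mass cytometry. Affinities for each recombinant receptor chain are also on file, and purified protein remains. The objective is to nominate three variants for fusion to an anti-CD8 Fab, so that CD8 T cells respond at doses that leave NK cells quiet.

The primary selection variable will be binding to intact cells expressing both IL-12Rβ1 and IL-12Rβ2. The existing data cannot substitute for it, because a variant can signal weakly and bind one chain poorly while still attaching through the other. A Fab offers little to a payload that is already attached.

We will therefore add a titration of the unfused variants, detected with a metal-labeled anti-tag antibody and extended until wild type saturates. Median signal on receptor-negative cells will be subtracted at each dose.

Variants will qualify if cell binding is severely reduced and phospho-STAT4 remains inducible at high doses. Those with normal binding will rank last, whatever their attenuation. We expect p40 interface changes to qualify most readily.

For each nominee, the endpoint will be EC50(irrelevant Fab fusion) / EC50(anti-CD8 fusion). In equal mixtures of dye-labeled CD8-positive and unlabeled CD8-knockout activated T cells, a 30-minute stimulation should show a targeting advantage only in the labeled cells.

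Because this criterion rests on limited experience with PD-1 targeting, nominations will remain provisional until the endpoint is measured.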